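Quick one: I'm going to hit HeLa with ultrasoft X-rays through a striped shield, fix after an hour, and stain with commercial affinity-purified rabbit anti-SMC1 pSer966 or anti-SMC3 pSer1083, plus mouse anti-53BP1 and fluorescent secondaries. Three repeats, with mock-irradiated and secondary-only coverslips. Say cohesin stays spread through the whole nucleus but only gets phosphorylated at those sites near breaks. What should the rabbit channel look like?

Your rabbit antibodies report the phosphorylated subset, so uniform total cohesin can still give a patterned signal. Ultrasoft X-ray electrons travel only tens of nanometres, and chromatin moves roughly a micrometre or less in an hour, so damage should preserve a pattern with stripes several micrometres apart.

The main risk is that cohesin carries its phosphate away before fixation. Soluble cohesin crosses a shielded gap in seconds to minutes, and the dynamically bound pool exchanges roughly every 10–30 minutes, while the stable pool in S and G2 stays for hours. An hour therefore allows some spreading. Erasing the pattern, however, would require shielded cohesin to become nearly as heavily phosphorylated as cohesin beside breaks. With only a few rounds of exchange, continuing local ATM activity and phosphatases acting on escaped molecules, reduced contrast is more likely.

The antibodies could also recognise other ATM-phosphorylated SQ motifs at breaks, which your controls would miss. That would also produce stripes, so it leaves the prediction intact, although assigning the signal to cohesin would need knockdown or phosphosite-mutant replacement.

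With either antibody, expect brighter stripes, possibly granular, that coincide with the 53BP1 stripes. Between them, expect weaker diffuse nuclear staining, probably somewhat above mock. Mock nuclei should be dim with occasional foci, and secondary-only coverslips should be dark. You would need an antibody against total SMC1 or SMC3 to see the uniform cohesin distribution.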